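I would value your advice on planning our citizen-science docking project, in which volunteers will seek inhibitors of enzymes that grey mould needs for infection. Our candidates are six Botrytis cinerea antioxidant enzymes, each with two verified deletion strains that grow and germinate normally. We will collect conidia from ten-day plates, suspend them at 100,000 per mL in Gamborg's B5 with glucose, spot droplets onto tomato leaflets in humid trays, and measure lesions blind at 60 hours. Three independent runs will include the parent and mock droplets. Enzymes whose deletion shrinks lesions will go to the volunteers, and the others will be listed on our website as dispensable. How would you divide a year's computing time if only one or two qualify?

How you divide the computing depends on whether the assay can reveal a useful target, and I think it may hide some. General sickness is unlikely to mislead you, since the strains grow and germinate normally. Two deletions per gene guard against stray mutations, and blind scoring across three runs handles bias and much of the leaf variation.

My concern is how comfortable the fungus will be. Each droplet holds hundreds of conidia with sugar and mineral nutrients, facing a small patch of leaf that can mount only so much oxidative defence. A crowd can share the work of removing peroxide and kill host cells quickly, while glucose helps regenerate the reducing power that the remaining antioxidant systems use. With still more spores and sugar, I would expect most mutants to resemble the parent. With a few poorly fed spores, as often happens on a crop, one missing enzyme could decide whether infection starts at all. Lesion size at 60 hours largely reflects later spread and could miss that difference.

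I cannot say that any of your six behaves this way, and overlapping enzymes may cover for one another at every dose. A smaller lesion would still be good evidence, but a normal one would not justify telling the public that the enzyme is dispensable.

The fungus is only half of this contest, however. Would an enzyme that seems unnecessary in a severed tomato leaflet also be unnecessary in a growing plant of another species? It took an experiment to answer that, as principles alone only suggest checking. Strains lacking antioxidant defences can perform almost normally on detached tomato while making smaller or fewer lesions on intact plants. A weaker oxidative burst in the leaflets is one untested explanation, and the pattern itself has only thin support.

Hold the allocation until you have compared all twelve strains with the parent on attached bean, Arabidopsis and Nicotiana benthamiana leaves alongside tomato. Score how often infection starts as well as how far it spreads, because later growth could mask an early weakness. Keep any enzyme whose two deletions show a repeatable defect on any host, and tell the public exactly where the others showed none. Then divide the year equally among the retained enzymes, however few they are.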